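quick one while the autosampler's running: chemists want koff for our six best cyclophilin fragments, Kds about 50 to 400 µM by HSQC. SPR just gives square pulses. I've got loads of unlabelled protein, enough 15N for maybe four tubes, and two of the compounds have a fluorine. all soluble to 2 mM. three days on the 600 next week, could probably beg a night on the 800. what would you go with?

I'd use ligand-observed ¹H R1ρ dispersion with your unlabelled protein. Those Kds probably mean off-rates of thousands per second or more, where a spin lock keeps up better than CPMG. With ligand in large excess, kex is essentially koff, so you don't need an accurate bound fraction.

Start with 1 mM fragment and 30 to 50 µM protein in D2O buffer, plus a ligand-only control with matched DMSO-d6. Run at about 10 °C to slow exchange, and tell the chemists the rates are for that temperature. Pick resolved protons that broaden with protein, ideally singlets, and record about twelve on-resonance spin-lock strengths from 200 Hz up to the probe's safe limit, with heating compensation.

Spend half a day checking broadening and adjusting protein, two days on dispersions, and the remainder repeating a couple at double the protein. The amplitude should double while kex stays put. Adding cyclosporin A should remove any active-site dispersion.

If the probe allows, cross-check the fluorinated pair by ¹⁹F dispersion, since the larger shift changes often give a stronger effect. Use the 800 for the weakest proton curves, and save the ¹⁵N protein for fragments whose own signals barely shift on binding. A flat curve can mean either very fast exchange or a small shift change, so only quote a lower limit if exchange broadening clearly remains.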